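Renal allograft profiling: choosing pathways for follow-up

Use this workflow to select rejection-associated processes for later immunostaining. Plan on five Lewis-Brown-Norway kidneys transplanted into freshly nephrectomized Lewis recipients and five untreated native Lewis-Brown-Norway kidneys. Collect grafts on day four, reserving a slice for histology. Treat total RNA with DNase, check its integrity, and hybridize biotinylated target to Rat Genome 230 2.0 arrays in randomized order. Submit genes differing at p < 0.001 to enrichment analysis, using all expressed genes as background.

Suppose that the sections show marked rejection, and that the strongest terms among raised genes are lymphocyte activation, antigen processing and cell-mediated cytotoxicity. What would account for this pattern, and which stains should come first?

Lewis-Brown-Norway kidneys carry Brown Norway MHC molecules that Lewis recipients recognize as foreign. By day four, recipient T cells and macrophages are entering the graft, bringing transcripts that are scarce in normal kidney. Activated T cells account for the lymphocyte terms, while CD8 T cells and NK cells supply perforin and granzymes. Their interferon-γ also induces MHC, peptide transporters and immunoproteasome subunits in graft cells. The arrays therefore reflect both a changed cell population and induction within resident cells.

Because the baseline kidneys were never operated on, it is reasonable to ask whether surgery could produce this pattern. Ischaemia, reperfusion and handling do change expression, mainly through stress responses, tubular injury and repair, and innate inflammation. Some of those genes will be on the list. To change the choice of stains, however, surgery would have to be the main source of a coordinated lymphocyte and cytotoxic signature. The modest lymphocyte recruitment that follows surgical injury is small beside the infiltrate of an MHC-mismatched graft, and the sections independently show marked rejection. Genetically matched grafts would help in assigning injury or repair genes, but would be very unlikely to alter the interpretation of these leading terms.

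The pattern is explained by acute T-cell-mediated rejection. Stain first for CD3 to map T cells in the interstitium, tubules and vessels, CD8 with granzyme B to identify cytotoxic effectors, and MHC class II (RT1.B) to show antigen-presenting cells and induction on graft tissue. Add CD68 on an adjacent section to distinguish macrophages from class II-positive tubules and endothelium.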